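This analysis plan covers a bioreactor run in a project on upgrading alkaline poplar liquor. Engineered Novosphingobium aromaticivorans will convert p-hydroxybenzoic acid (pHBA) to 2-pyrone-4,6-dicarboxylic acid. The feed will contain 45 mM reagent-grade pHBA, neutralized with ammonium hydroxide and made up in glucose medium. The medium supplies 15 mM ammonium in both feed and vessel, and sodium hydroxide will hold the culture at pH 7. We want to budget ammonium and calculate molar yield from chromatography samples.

We will budget one ammonium ion per pHBA. That assumption can fail when poplar liquor is extracted at pH 2, evaporated to an oil and neutralized with ammonia. Such material can carry about four per pHBA, probably because other acids come along and consume base. Our feed is made from the pure compound, so there are no co-extracted acids to neutralize.

Neutralization will contribute about 45 mM ammonium and the medium another 15 mM, giving about 60 mM in the feed. Control of pH adds none. The vessel will therefore stay below the rough warning level of 100 mM for this organism.

We will feed in steps that keep reactor pHBA below about 20 mM, because large single doses can convert incompletely even with pure substrate. Molar yield will be the moles of product formed divided by the moles of pHBA supplied, corrected for volume changes and withdrawn samples.

The feed needs no further cleanup. We will neutralize it directly and proceed with the usual calculation.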